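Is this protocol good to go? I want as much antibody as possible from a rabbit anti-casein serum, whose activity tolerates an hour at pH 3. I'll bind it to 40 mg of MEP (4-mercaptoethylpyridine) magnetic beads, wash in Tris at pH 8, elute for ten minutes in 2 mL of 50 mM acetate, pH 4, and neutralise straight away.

Best answer: Acid damage is the usual fear, but your antibody withstands far harsher treatment than this.

I'd look instead at your use of a column buffer in a crowded tube. Without flow, nothing replenishes the eluent or takes the product away, so desorption can stall early. Your beads will be at 20 mg/mL, where more than 80% of the antibody may stay on them, making a good serum look poor.

Going below pH 4 may gain you nothing. Acetate strength and bead concentration can count for more, and 0.5 M can release about three quarters, with purity dropping to roughly 75%. Buffering, salt or both are probably responsible.

Other people's results vary, so try 0.05 to 1 M on aliquots at your bead density, using an IgG assay and a gel for albumin. For 0.5 M, combine 0.08 M sodium acetate with 0.42 M acetic acid and adjust to pH 4. Take the weakest buffer that meets your target, and since yield comes first, elute twice.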